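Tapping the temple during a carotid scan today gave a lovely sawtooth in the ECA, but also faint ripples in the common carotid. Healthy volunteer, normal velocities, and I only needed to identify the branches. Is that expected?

Yes, that's expected. Tapping the superficial temporal artery sends small pressure waves back down the ECA, and they readily carry on into the common carotid, weakening as they go. Faint ripples can even appear in the ICA.

What counts is where the oscillations are strongest, so a crisp sawtooth in one branch with only a weak response in the common carotid fits your identification. In a healthy volunteer with normal velocities, there's nothing to repeat or follow up.

If a future scan is less clear, tap both branches with the same force and Doppler settings, watching diastole, where the deflections show best. Then confirm the ECA by its side branches and its more pulsatile waveform with less diastolic flow, as the tap alone can mislead in diseased vessels.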